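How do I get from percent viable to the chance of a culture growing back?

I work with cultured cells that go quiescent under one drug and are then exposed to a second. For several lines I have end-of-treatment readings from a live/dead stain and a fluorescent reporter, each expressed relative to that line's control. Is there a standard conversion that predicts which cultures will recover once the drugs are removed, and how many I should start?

There is no dependable conversion. Those readings tell you that membranes are intact and protein remains, which can be true of cells that will never divide. Recovery may need only a few competent cells, too rare to register. A well-staining line can thus mostly fail while a nearly blank one returns reliably. The mismatch depends on the drug, and after some treatments everything regrows.

Measure it with a pilot for each line, dose and schedule, including first-drug-only controls that should regrow. Record absolute viable counts, because your ratios hide baseline differences. Wash independent cultures, inspect them weekly for multiplication, and confirm positives by passage. Your recovery probability p is the fraction regrown by a chosen deadline, reported with a binomial interval. Keep the negatives longer in case they are slow.

If you need k recovered cultures, increase n until `1 - pbinom(k - 1, n, p)` in R reaches your desired confidence. Simply starting k/p often leaves you short. Small pilots give rough estimates, so also try the lower end of your interval.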